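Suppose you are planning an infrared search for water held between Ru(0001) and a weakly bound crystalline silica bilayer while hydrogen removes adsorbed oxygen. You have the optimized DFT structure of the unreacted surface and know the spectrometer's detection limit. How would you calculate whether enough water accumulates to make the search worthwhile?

Why isn't one set of barriers enough?

It hides an assumption. Pinning this film laterally raises the water-forming barrier by roughly 0.7 eV and greatly speeds escape.

What should you calculate?

Find paths for hydrogen entry, reaction and water escape, first fully relaxed, then with all film atoms' x and y held at their unreacted values and z free. Solve both kinetic models for water coverage.

What settles the matter?

Coverage does, since large barrier shifts needn't change an observable. If the verdicts on detectability agree, follow them and report the spread. Otherwise, complete both pathways and report both.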